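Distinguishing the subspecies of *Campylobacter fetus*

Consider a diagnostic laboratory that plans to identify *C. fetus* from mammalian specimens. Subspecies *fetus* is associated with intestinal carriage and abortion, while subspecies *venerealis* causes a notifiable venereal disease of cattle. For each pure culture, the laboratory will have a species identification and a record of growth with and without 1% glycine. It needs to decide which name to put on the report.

The two possible outcomes carry different weight. Good growth without glycine and failure at 1% indicates presumptive *venerealis*. Growth at 1% does not establish *fetus*, because *venerealis*, including biovar intermedius, can also grow at that concentration. This tolerance rests on little evidence, and its frequency has not been determined. Intermedius is the type most often misreported as *fetus*, possibly through tolerance and possibly through variation in medium, inoculum or reading.

The principal safeguard is to regard glycine results as presumptive and confirm all bovine reproductive isolates genetically. The insertion sequence ISCfe1 indicates *venerealis*. Within that subspecies, intermedius carries *tcyB* and classical strains lack it. Since both markers have occasional exceptions, disagreements are resolved by genome phylogeny.

A laboratory restricted to biochemistry must check its cutoff before using it. Several genotyped strains of each subspecies, especially intermedius, are grown in duplicate on the local medium at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Inocula are standardized, and a reader unaware of the identities records each growth limit.

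The first rule to try requires growth above 1.1% for a call of *fetus*. It is workable, but costs extra plates, has not been proven superior and can confuse *fetus* and intermedius in both directions. The boundary may also move with medium or inoculum. If the *venerealis* controls grow at 1% yet stop below the *fetus* controls, the cutoff belongs between them. If only *fetus* grows at 1%, the conventional cutoff stands. Unknown isolates are then tested under the same conditions.

H2S production from cysteine and selenite reduction can assign a biovar to presumptive *venerealis*. Classical strains are negative, but intermedius and *fetus* are both nearly always positive and remain indistinguishable.

Because a small panel can miss tolerant strains, refer consequential calls even when controls separate. When their ranges overlap or duplicates disagree, report the subspecies as undetermined and obtain genetic typing.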